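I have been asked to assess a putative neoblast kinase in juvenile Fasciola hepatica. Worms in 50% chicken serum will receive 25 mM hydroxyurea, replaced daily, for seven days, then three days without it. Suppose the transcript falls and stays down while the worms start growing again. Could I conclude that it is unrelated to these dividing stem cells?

Drug decay is the usual worry, but daily replacement covers that. My concern is trusting a strong exposure to do just one thing. Beyond what cells tolerate, injury passes for a specific effect. Streptozotocin, for instance, selectively kills insulin-producing cells in cultured islets, but slightly more kills nearly everything, by an unknown route. Here an intended pause may disable the neoblasts, and I would reject a gene for faithfully tracking them.

So I could not conclude that. This regimen is not a reliably reversible arrest: three days after washout, growth has resumed but EdU-labelled nuclei, which indicate proliferation, remain scarce. A neoblast transcript should stay low. I'll measure EdU, nanos and argonaute against age-matched controls at both time points, and keep the kinase if it follows them. I'll demand rebound only at a dose shown to let labelling recover.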